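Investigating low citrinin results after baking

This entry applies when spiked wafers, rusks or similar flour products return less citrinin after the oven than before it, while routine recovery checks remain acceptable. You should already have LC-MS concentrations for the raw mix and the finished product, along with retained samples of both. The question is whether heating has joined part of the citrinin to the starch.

1. **Build the model from starch itself.** Combine 100 mg soluble starch, 100 µL water and 200 µL citrinin solution (1 mg/mL, acetonitrile) in triplicate. Avoid the usual surrogate, methyl glucoside. It can remove citrinin without forming measurable conjugates, inviting a false negative.

2. **Carry each reactant through separately.** These controls reveal digest background and ordinary thermal products.

3. **Evaporate overnight and bake open for 60 minutes at 140 °C.** This provides hot, dry reaction conditions.

4. **Digest the polymer.** Add 2 mL water and 100 µL heat-stable α-amylase, and shake periodically during 30 minutes at 95 °C. Bound citrinin becomes measurable only on short sugar fragments.

5. **Remove enzyme and large carbohydrates.** Pipette 200 µL cooled supernatant into 800 µL acetonitrile and centrifuge (15,000 g, 10 minutes). Dilute with water to 40% acetonitrile for reversed-phase, positive-ion, high-resolution LC-MS.

6. **Target products lacking both H₂O and CO₂.** Use m/z 369.1544, 531.2072 and the more doubtful 693.2600 for one, two and three glucose units. The intact ester can be around a hundred times fainter, so searching for it alone risks missing the reaction.

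7. **Screen out coincidences.** Demand a match within 5 ppm, retention shorter than citrinin's, over double the starch control's signal, and no peak in the citrinin control. A 207.102 fragment supports a citrinin origin.

8. **Verify detection.** Dry-heat 20 µg citrinin with 200 µg glucose for 10 minutes at 160 °C. Here the further dehydrated 351.1438 should exceed 369. Repeating with ¹³C₆-glucose should add 6.020 Da.

9. **Test the food.** Digest 1 g in 4 mL acetate (50 mM, pH 4.9) with 200 µL amylase under step 4 conditions, then 1 mg amyloglucosidase at 55 °C overnight. Because levels are low, use triple-quadrupole transitions for 369 established from the model. Also measure citrinin and decarboxycitrinin.

10. **Report cautiously.** Supporting evidence is sparse, NMR confirmation is lacking, and toxicity is unknown. Citrinin-based calibration probably reads low.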